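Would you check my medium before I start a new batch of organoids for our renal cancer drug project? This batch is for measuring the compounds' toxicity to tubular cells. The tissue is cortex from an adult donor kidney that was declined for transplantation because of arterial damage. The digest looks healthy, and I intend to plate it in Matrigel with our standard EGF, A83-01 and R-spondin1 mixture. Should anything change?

Your standard mixture is appropriate. I would remove A83-01 and R-spondin1 if you were deriving carcinoma organoids, because both support normal epithelium that can crowd out the tumour. Here the tissue is donor cortex, and normal epithelium is exactly what you want to grow. Taking either away would be likely to reduce your yield for no gain. Plate with all three supplements, expand as you normally do, and run the toxicity assay with vehicle controls, keeping the medium and passage number consistent between compounds.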